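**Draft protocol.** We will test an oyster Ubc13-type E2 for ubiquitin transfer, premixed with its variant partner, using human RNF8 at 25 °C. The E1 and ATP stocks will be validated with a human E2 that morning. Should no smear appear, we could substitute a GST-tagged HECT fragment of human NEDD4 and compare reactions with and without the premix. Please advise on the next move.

**Comments.** Spoiled E1 would be the usual suspect after a blank blot, but the same-day validation covers that.

The weaker point is that the fallback adds or withholds a package while asking about one property. The package's other effects then become inseparable from the answer. In flies, for instance, an insertion used to activate a rescue gene can itself worsen the defect, so animals lacking it give the wrong baseline.

Your package holds two proteins as well as one active site. Whereas the fly error hides activity, yours could manufacture it. Truncated GST-HUWE1 appears able to smear with an E2 variant that cannot be charged. Whether NEDD4 does so needs checking, but a smear that vanishes without the premix would not establish transfer. Proceed as follows.

1. Incubate the E2 with E1, ubiquitin and Mg-ATP for up to ten minutes, without partner or ligase. Look for a reduction-sensitive band about 8.5 kDa higher.
2. Repeat RNF8 with and without partner, seeking monoubiquitination and free chains before declaring inactivity.
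3. With either ligase, include an equal concentration of folded E2 whose catalytic cysteine is changed to alanine.
4. Report transfer only if the wild type charges and the products require its cysteine.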